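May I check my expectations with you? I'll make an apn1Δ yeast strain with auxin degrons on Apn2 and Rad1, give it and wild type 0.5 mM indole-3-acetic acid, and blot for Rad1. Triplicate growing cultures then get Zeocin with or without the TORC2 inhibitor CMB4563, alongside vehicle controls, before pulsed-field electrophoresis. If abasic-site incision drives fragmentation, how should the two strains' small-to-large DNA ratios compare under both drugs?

Your gel responds to the length of double-stranded DNA after plug preparation, whatever made the breaks. Incision at closely opposed abasic sites will shift DNA into the small fraction, but so will Zeocin's direct double-strand breaks. The Zeocin-only lanes give you that background for each strain, so the informative quantity is the extra fragmentation caused by CMB4563.

One way to miss protection is for abasic sites to be cut anyway, either by the remaining Ntg1, Ntg2 and Ogg1 lyases or chemically during warm plug digestion. To erase the strain difference, these routes would have to replace nearly all the missing incision. Residual breakage is likely, but full compensation is much less so, since Apn1 supplies most of the cell's AP endonuclease activity. Cleavage in the plugs should also show up in the mutant given Zeocin alone.

Incomplete depletion could likewise hide protection. Your Rad1 blot will show that auxin and TIR1 are working, although it won't establish that Apn2 is gone. With Apn1 deleted and Rad1 depleted, a remnant of this minor activity is more likely to narrow the difference than abolish it. Probing the Apn2 tag would matter chiefly if you saw no protection.

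If abasic-site incision drives fragmentation, expect a high small-to-large ratio in wild type under both drugs and a clearly lower one in the depleted strain, with better preserved large chromosomes. The mutant should move toward its own Zeocin-only value, without necessarily reaching the vehicle baseline. If these enzymes were dispensable, CMB4563 would instead raise the ratio about equally in both strains.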